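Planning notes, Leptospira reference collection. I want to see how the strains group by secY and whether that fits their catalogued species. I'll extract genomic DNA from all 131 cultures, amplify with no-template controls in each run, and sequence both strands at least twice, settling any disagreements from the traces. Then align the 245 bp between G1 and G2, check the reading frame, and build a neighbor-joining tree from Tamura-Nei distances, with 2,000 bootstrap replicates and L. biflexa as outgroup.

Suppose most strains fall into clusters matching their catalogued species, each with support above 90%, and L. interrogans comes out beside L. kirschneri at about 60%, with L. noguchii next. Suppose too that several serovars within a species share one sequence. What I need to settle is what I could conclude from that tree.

I could conclude that this secY fragment groups most strains in agreement with their catalogued species, and is a useful species marker for this collection. It would not identify serovars or settle the branching order among L. interrogans, L. kirschneri and L. noguchii.

Is 245 bp too short for that conclusion? Too few informative sites would give weakly supported clusters, but the species clusters exceed 90% and match assignments made independently. The length is therefore adequate for grouping species. Clean blanks, repeated reads of both strands and an intact reading frame would make technical error an unlikely source of the pattern.

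The 60% node is weak, so I'll report the pairing of L. interrogans with L. kirschneri as tentative. That doesn't weaken the species clusters themselves.

Shared sequences among serovars are expected, because serovar reflects lipopolysaccharide antigens, while secY is a conserved housekeeping gene. I'll present the tree with its bootstrap values, list the serovars sharing each sequence, and name the strains that fall outside their catalogued species.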